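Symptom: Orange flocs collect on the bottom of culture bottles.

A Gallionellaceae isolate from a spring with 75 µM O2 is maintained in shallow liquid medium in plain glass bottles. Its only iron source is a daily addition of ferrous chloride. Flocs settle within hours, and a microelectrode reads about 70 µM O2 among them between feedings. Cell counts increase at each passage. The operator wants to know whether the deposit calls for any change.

Keep the present bottles and transfer the culture as usual. Iron oxidizers normally sink along with the oxides they produce, and what matters is the chemistry where they land. In liquid over a flat FeS plug, they land on a surface with almost no oxygen, and the remedy is to slant the plug and leave an FeS-free shelf. These bottles contain no FeS. The flocs rest on glass at nearly the spring's oxygen concentration, so a shelf would add nothing.

At each passage, swirl gently to suspend the deposit and include flocs in the inoculum, because clear liquid alone may carry few cells. Continue the daily iron additions and retain the current medium, headspace and temperature. Judge growth by cell counts, with an uninoculated bottle for comparison, since Fe(II) also turns to rust without bacteria.

Measure oxygen in the deposit again if you deepen the liquid, increase the iron dose or allow a thick layer to accumulate, as each can reduce the supply to settled cells.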